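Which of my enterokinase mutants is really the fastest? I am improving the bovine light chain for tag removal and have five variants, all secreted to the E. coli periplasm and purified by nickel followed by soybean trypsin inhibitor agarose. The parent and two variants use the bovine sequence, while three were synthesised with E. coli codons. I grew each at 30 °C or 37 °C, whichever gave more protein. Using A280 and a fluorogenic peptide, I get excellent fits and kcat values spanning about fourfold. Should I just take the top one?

Most people would sort by kcat, trusting the inhibitor column to have delivered equally good enzyme every time. Unfortunately, it can retain molecules that bind well and catalyse badly, and A280 includes them all. With this enzyme, allow for three- to fivefold differences in apparent kcat from gene version and expression temperature alone. That could cover your whole ranking.

The first three steps below matter most.

1. Move everything onto one coding sequence, so that constructs differ only at the mutated codons. Your bovine sequence is a sensible choice.
2. Make the parent at both temperatures and compare activity per milligram after purification. For a non-optimised gene, 30 °C is a fair first guess. Ignore yield, since more soluble protein often comes with lower turnover.
3. Fix the winning temperature, along with strain, induction and purification, for the entire panel. Give weak expressers extra culture volume.
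4. Prepare each protein several times from separate cultures. Believe only differences that stand clear of that variation, because a poor preparation can give a beautiful curve.
5. Titrate the active sites if you can. Quote kcat as Vmax/[active sites], alongside the active fraction, [active sites]/[total enzyme].
6. Look for declining rates at high peptide concentration, and if you see them, use v = Vmax/(1 + Km/[S] + [S]/Ki). Favour kcat/Km when Km is close to Ki or to the end of your range, although it too can shift two- or threefold with expression history.
7. Produce your winner and the parent side by side under a second condition, and confirm that the advantage remains.

The evidence behind this advice is narrow and lacks replicate preparations and titrations. Misfolding is an inference, and fitting uncertainty may contribute. Variants also differ in which condition suits them, so do not rescale your existing values. If you present them now, label them apparent and say that mutation and expression conditions are confounded.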